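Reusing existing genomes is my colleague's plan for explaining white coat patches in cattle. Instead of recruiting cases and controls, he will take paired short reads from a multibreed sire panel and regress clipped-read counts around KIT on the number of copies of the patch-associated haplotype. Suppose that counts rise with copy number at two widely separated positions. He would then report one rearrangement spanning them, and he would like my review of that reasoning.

That report risks placing a breakpoint in unbroken DNA. Near cattle KIT, reads from one segment absent from the reference can pile up, clipped, at both its real position and an intact site far away. More allele copies supply more reads to both, so the regression cannot separate them.

He should obtain DNA from sires with zero and two copies, amplify across each position and sequence the products with long reads. Remapping the panel with the recovered allele added should largely remove both signals. I recommend holding the report until both positions are sequenced and the panel is remapped.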